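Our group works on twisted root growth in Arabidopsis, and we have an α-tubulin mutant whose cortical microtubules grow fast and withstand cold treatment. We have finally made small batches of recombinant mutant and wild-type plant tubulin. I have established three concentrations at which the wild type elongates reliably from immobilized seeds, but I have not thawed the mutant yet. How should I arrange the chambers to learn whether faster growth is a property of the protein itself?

Most people would begin by loading the mutant at the three wild-type concentrations. Your phenotype suggests that it favors assembly, however, so it could nucleate or aggregate in solution there and leave nothing measurable on the seeds.

Spend your first aliquots on twofold dilutions of pure mutant, from your highest wild-type concentration to roughly a tenth of your lowest. If some range gives clean elongation, measure several concentrations within it. Fit v = kC − b for each protein, where v is growth rate and C is concentration. Compare rates directly wherever the ranges overlap. Otherwise, compare k, which reflects the apparent on-rate.

If no dilution works, combine the proteins 1:1 and pair each blend with pure wild type at the same total. Pick totals whose wild-type half is too dilute to grow, and confirm this by running the largest half alone. Growth in the blend then shows that the mutant contributes.

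Report those rates as the blend's, since the effect need not scale linearly. Support for blending is narrow and comes from yeast, so save protein for independent repeats.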